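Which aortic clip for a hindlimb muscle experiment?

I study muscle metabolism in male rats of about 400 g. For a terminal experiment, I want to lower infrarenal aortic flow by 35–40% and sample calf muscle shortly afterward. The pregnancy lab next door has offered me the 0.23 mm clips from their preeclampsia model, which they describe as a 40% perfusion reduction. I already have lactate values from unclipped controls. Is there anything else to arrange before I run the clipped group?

Best answer: You need wider clips and a transit-time flow probe. In a pregnant rat near that weight, a 0.23 mm gap initially leaves only about a seventh of distal aortic flow. Your neighbors' 40% does not describe aortic flow at placement. Pressure is a different quantity, and tissue perfusion days later has probably benefited from compensation.

Try about 0.43 mm first, and get 0.38 and 0.48 mm spacers as well. That suggestion comes from older calibration and may not transfer to your males, so test it in a few pilot animals.

Seat the probe downstream of the clip position, below the renal arteries and above the iliac bifurcation. Keep anesthesia constant while you collect ten minutes of baseline and five minutes with the clip on. For each rat, the percentage drop is 100 × (1 − clipped flow / baseline flow).

Open the gap slightly if you overshoot and close it slightly if you undershoot, since flow does not scale linearly with width. Repeat the exercise whenever you switch body size or clip type.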